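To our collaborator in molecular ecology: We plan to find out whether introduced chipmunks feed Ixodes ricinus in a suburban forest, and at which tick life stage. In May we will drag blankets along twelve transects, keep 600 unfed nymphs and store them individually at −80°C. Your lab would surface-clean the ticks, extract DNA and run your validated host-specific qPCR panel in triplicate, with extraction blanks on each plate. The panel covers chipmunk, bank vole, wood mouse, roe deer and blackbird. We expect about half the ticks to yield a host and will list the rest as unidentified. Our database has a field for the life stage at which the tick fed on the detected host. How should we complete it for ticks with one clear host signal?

The ticks you will keep are unfed nymphs collected while questing. Ixodes ricinus takes one meal per active stage, so each of these hatched, fed as a larva, dropped off and molted. It was looking for its nymphal meal when it met your blanket. Any host DNA remaining inside should therefore come from the larval meal.

That inference relies on the tick having completed one meal and not yet begun the next, and your collection fits well. Nymphs picked off animals would be different, since they could contain fresh blood. A questing nymph might occasionally have attached briefly and been dislodged, but that should be too rare to change how you code the field. Carryover from the mother's meal through the egg and a subsequent molt is also implausible as a source of a clear signal.

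Contamination could give a false host, but individual storage, surface cleaning and extraction blanks address the likely routes, while triplicates help expose sporadic amplification. The months since feeding will have degraded the DNA, which mainly costs us detections. That, along with hosts outside the panel, makes your unidentified category appropriate without changing the feeding stage of the positives. Collecting in May does not change it either, although many of the meals will date from the previous year.

The distinction matters for your ecological question. A chipmunk signal in one of these nymphs is evidence that chipmunks feed larvae. It says nothing about whether they also feed nymphs, because remnants of those meals would be found in questing adults.

Please enter “larva” as the feeding stage for every tick with one clear host signal, and keep “nymph” separately as the stage at collection. Note in the field definition that feeding stage is inferred from the life cycle. I am very confident in this coding and see no need for additional testing.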